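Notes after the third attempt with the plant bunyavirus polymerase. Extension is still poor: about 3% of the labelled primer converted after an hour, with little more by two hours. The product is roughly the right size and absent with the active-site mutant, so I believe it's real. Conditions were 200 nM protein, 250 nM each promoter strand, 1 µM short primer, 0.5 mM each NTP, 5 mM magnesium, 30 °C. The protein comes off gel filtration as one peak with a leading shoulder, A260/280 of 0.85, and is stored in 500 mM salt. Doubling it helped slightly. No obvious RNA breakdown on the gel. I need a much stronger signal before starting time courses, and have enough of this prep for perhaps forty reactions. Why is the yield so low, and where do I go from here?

My best bet is that little enzyme is productively loaded, and it turns over only once. Even full activity would then convert just 20% of the primer, and my 30 nM product implies about 15% active.

The promoter strands may be annealing to each other, so I'll preincubate with the 5′ strand for 20 minutes before adding template and primer. Next come the buffer suspects: salt carryover, which I'll limit to 100 mM final, and metal, so I'll try adding 1 mM manganese.

I'll spend ten reactions testing these singly and combined, including the original, the mutant and 250 nM primer, comparing absolute product.

If nothing helps, the A260/280 and shoulder suggest bound nucleic acid and aggregation. I'll then repurify with nuclease, a 1 M salt wash and heparin, discarding the shoulder. I'll also try one less base of primer overlap, since a primer pairing past the template base in the incoming nucleotide site may seat poorly and be outcompeted by NTP.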